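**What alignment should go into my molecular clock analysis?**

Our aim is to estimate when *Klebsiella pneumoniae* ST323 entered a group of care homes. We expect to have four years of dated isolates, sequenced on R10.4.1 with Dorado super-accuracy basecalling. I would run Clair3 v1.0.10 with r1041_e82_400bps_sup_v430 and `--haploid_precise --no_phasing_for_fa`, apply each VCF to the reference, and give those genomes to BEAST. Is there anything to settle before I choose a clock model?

**Best answer:** What catches my eye is applying a `--haploid_precise` VCF to the reference, which turns every unreported site into a reference base. With your lineage, chemistry and model, Clair3 gives some true SNPs a heterozygous genotype, and that option discards them even when quality, depth and allele frequency are good. Lost substitutions alter branch lengths, so they can shift both your rate and your date.

Keep read mapping, aiming for about 100×, and leave in repeats that your long reads place uniquely. Your flags are a reasonable first pass. Adjust the short-read thresholds of quality 30 and frequency 0.9 downward for each caller, with about 0.66 as a workable frequency.

Next comes the essential part. Take a few BAM files from across the collection, call them with PACU or BCFtools, and run Clair3 again without `--haploid_precise`. Extract every position that passes the other caller but is heterozygous in Clair3. For each, review depth, mapping quality, and forward and reverse base counts.

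If that reveals losses, I would first try a pooled recount, although it is unproven as a fix. Take the union of both callers' candidates over the whole collection and count bases at those positions in every genome. You need both callers because a mutation that defines a clade could vanish from every member's Clair3 file. Reinstate an allele when it dominates both strands, depth is normal and mapping is unique. Anything unclear becomes N or goes for Sanger or Illumina confirmation. Simply accepting every heterozygous record is likely to do more harm than good.

Finally, benchmark mapping and assembly calls against Illumina for several isolates, and revisit borderline groupings with polished assemblies, as neither route wins everywhere. Build your genomes from those reviewed calls, and then choose the clock model.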